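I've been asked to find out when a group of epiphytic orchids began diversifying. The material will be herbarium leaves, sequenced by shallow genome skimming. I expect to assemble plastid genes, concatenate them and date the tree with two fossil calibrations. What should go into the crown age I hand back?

Skimming degraded DNA recovers genes unevenly, so my matrix will depend on whom I admit. Good support and tight bootstraps won't test that decision. Single-fossil treePL dating can, in one plant family anyway, give crowns 15–20 million years apart from the same reads on much the same backbone. For my orchids, that's grounds for checking. I'll re-date at 15%, 50% and 80% of genes per sample, compare codon-aware with ordinary alignment on a fixed topology, and separately vary smoothing and calibration bounds. I'll hand back the range, naming whichever choices move it.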